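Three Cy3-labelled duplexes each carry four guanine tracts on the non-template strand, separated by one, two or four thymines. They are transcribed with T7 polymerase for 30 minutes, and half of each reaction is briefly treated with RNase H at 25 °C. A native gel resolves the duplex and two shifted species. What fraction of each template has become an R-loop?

Let F and S be the faster and slower R-loops' undigested lane fractions. Digestion typically clears S but leaves a proportion r of F, whose displaced strand holds a G-quadruplex. Subtraction therefore yields F + S − rF. Because r rises as loops shorten, the one-thymine template is undercounted most.

Use F + S directly. Confirm that both bands vanish when ITP replaces GTP, only the slower vanishes with 7-deaza-GTP, and both run above a quadruplex-only marker. Laboratories disagree about resistance, so check r with time courses at 25 °C and 37 °C.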